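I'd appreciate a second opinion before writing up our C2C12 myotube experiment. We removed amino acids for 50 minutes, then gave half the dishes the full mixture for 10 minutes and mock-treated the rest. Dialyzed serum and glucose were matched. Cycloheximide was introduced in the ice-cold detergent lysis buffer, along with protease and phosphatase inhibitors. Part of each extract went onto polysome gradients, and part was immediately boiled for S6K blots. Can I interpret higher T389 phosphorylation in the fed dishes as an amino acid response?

Yes, you can. Cycloheximide complicates this readout when living cells are incubated with it. They go on degrading proteins that they can no longer replace, and losing an inhibitor such as NPRL2, a component of GATOR1, could raise mTORC1 activity independently of nutrient supply. Your myotubes first met the drug as they were being broken open in the cold. The signaling you measured had already happened, with no period of drug treatment in which NPRL2 could run down.

Carry on with the standard analysis. Quantify unsaturated bands, express phospho-T389 relative to total S6K, and pair fed and mock-treated dishes from the same differentiation. Treat independent differentiations as your replicates, and present the paired values with the average effect and its confidence interval. Since serum and glucose were matched, a consistent increase can be assigned to restoring amino acids.

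You have no need for an NPRL2 time course or a repeat with different buffer. Just state in the methods that cycloheximide was added at lysis, so readers can see the order of events.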